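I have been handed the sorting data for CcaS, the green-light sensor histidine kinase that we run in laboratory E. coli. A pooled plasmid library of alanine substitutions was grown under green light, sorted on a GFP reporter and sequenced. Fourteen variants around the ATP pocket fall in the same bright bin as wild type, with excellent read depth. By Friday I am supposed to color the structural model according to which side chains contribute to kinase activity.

A cell lands in the bright bin once it has enough phosphorylated regulator to drive the promoter fully. A badly weakened kinase might supply that much, especially from a plasmid. So I can't color those fourteen as dispensable. Another sort would meet the same ceiling, and a blot would only show abundance.

I need to measure autophosphorylation itself. I'll purify the fourteen, wild type and a control with the phosphoaccepting histidine changed to alanine. Equal amounts get [γ-32P]ATP under green light, followed by SDS-PAGE, autoradiography and Coomassie staining, in at least three runs. A wild-type time course will show me the linear window. Relative activity is each variant's slope of background-subtracted label per protein against time, divided by the wild-type slope.

I'll start with an arbitrary cutoff of one half, provided wild-type preparations stay clear of it. Bright variants below it are important, pending a size-exclusion check for aggregation. Confidence intervals that cross it leave the call open.

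For Friday, those positions go gray, labeled "sufficient for reporter control; kinase contribution undetermined."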